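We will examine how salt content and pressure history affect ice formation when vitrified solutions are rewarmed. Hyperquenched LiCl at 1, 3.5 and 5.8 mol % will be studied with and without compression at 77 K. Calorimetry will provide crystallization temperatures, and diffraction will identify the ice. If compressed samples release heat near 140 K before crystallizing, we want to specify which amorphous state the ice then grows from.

That exotherm will not define the precursor, since densified, hyperquenched 5.8 mol % LiCl produces it while apparently simply relaxing. Given mixed results between laboratories, we will check each composition against identically pressure-annealed water, seeking a separate glass transition near 120 K on first heating. Diffraction during warming will provide the cross-check. Large 140 K rescan transitions alone will determine no assignment. Samples with distinct dense and expanded glass transitions will count as polyamorphic. Those lacking water's lower transition and showing smooth halo drift will enter the crystallization analysis as probably relaxed glasses.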